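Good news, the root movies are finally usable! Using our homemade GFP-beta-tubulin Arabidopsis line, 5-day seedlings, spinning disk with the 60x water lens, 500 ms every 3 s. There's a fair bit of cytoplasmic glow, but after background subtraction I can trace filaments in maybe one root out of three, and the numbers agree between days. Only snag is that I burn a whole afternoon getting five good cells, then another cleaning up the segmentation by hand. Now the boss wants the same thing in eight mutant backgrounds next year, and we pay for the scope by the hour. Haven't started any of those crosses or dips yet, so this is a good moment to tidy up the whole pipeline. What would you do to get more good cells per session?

I'd change the reporter before making those crosses. The glow is probably unincorporated GFP-tubulin, a common problem in roots, and you'd carry it into all eight backgrounds.

Request two or three lines, such as TUB4pro:GFP-TUB4(T166A), mCherry-TUA5, UBQ10-driven VENUS-TUA6 or GFP-MAP4-MBD, and compare them with yours in one session, counting traceable cells per hour. T166A strongly improves TUB4 incorporation in roots, probably by removing a phosphorylation site. Check its dynamics against another marker, and don't rely on it alone for mutants affecting tubulin phosphorylation, such as nek6. MBD usually gives excellent root contrast but can bundle microtubules, so favour tubulin for dynamics. Check that the winner grows without twisting and reproduces your existing numbers, then cross it in so every mutant shares one insertion.

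Keep your timing, prescreen seedlings on a cheaper scope, and image epidermal cells against the coverslip, where a 100x oil lens may help. Once the images are cleaner, train ilastik for segmentation, or use FibrilTool if you only need orientation.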